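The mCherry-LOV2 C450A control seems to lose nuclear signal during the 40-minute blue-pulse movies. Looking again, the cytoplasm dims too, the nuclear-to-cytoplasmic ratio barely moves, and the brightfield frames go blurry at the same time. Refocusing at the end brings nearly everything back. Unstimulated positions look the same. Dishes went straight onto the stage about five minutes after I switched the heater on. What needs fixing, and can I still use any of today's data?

This is focus drift, almost certainly because the stage and objective were still warming up. Blurred brightfield, dimming in both compartments and recovery on refocusing all point that way, and the unstimulated positions show that the blue pulses aren't responsible. With its nearly flat ratio, your C450A control appears to be behaving properly.

For the next session:

1. Switch on the heater at least an hour ahead, or two to three hours for a full enclosure, with the objective in place. For immersion lenses, use an objective heater if available and prewarm the oil.
2. Let each dish settle on the stage for 15 to 20 minutes with its lid on. Keep it dark and use red-filtered transmitted light to avoid activating LOV2.
3. Turn on hardware focus lock. Failing that, use brightfield autofocus before each time point, or take five planes about 1 µm apart.
4. Run one 40-minute movie without blue pulses. If it stays sharp, carry on. If it still drifts, check the dish is seated firmly, and if focus oscillates, look at heater cycling or air conditioning.

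Some of today's data should be usable. Set a sharpness cutoff from brightfield, without looking at the responses, and apply it to every construct. For the frames that pass, calculate background-subtracted nuclear-to-cytoplasmic ratios per cell, keeping regions away from the nuclear edge, and compare them with unstimulated positions at matching times. Check any later dishes first, since the microscope will have been warmer by then.

I wouldn't use absolute intensities or fit kinetics through the blurred stretches. Defocus mixes nuclear and cytoplasmic signal and pulls the ratio towards one, which can hide or mimic a small response, and bleach correction won't repair that. If you saved the refocused final frames, they give you a reasonable before-and-after comparison, although a light-responsive construct may have partly recovered while you refocused. Treat today as a qualitative result and repeat it for the numbers you intend to publish.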